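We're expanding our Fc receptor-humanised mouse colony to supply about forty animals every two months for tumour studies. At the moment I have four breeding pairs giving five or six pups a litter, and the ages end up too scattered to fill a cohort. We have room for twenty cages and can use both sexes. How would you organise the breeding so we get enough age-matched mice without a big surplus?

I'd switch to synchronised batch mating, with five trios set up every eight to nine weeks. If eight of the ten females deliver, you get about 44 pups, assuming the line is homozygous and all are usable.

- Build up first by keeping ten females and five males from your current litters, and start mating at eight to ten weeks old.
- Give the females soiled male bedding three days before mating to help synchronise oestrus, then put them in the males' cages for seven to ten days.
- Leave each pair of females to rear together if your facility allows it. Removing them from the male prevents the postpartum litters that scatter ages.
- Wean at three weeks and enrol at six to eight weeks, about eleven weeks after mating, balancing sex and litter across treatments.
- Allow five cages for males, five for dams and nine or ten for weanlings. That fills your space, so study animals need to move out at enrolment.

Weigh females at mating and twelve to fourteen days later, since a gain of 3 g or more usually means pregnancy and gives early warning of a shortfall. If two rounds fall short, add two females to the existing mating cages, separating them before birth as space allows. Use spare pups to replace breeders by seven or eight months old.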